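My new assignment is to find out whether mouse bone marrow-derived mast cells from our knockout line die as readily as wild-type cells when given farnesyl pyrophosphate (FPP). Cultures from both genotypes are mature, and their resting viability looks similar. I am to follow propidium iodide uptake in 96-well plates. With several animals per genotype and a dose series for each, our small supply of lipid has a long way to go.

My instinct is to use a calcium buffer, since FPP cannot kill without calcium. But FPP can precipitate there, and I could spend much of the vial on material that never reaches a cell. I will hold calcium back until the end.

Both genotypes will get two calcium-free PBS washes and go into 0.9% NaCl with dye. After a baseline reading, I will add FPP, wait exactly 10 minutes, and bring CaCl₂ to 2 mM. Then I will follow fluorescence relative to baseline for an hour, alongside wells lacking either FPP or calcium.

For P815 cells, this approach needs roughly 10 µg/mL, a severalfold saving. I cannot assume that for primary cells, so I will first titrate wild-type cultures from 6 to 30 µg/mL, going higher if necessary. The benefit of order has not been separated from other buffer effects, so some saline wells will receive calcium first. If we later want to know how sensitive these cells are in tissue, I will keep calcium present throughout.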